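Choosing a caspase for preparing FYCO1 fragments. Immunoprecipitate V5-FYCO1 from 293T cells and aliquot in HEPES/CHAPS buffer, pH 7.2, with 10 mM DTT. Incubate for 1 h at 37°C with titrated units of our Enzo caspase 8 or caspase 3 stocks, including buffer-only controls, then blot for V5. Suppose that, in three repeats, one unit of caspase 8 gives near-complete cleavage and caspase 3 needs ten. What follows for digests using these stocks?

Caspase units are defined on small synthetic peptides, usually a different one for each enzyme. Such substrates are soluble and fully accessible, whereas immunoprecipitated FYCO1 is a large, folded protein. Equal units therefore need not mean equal amounts of active enzyme or equal activity on FYCO1. That could easily account for a tenfold gap and would undermine a claim about intrinsic catalytic preference. It does not affect the choice between these stocks, because the titration measured their performance directly on the intended substrate.

A second possibility is that the immunoprecipitate brings along a protease, or that FYCO1 breaks down during the hour at 37°C. This would have to produce substantial cleavage in the buffer-only controls to matter, and it would not readily explain a reproducible dependence on the dose of added caspase. The buffer, with CHAPS and DTT near neutral pH, suits both enzymes.

For digests with these stocks, caspase 8 is therefore the practical choice, requiring about a tenth as many units. About one unit per equivalent aliquot for one hour at 37°C should give near-complete cleavage, with a modest excess if completeness matters, while caspase 3 requires about ten. Enzyme should be scaled with the amount of substrate and reaction volume, and retitrated for a new lot. The V5 blot shows only tagged fragments, so their sizes should be compared before the two digests are treated as interchangeable.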